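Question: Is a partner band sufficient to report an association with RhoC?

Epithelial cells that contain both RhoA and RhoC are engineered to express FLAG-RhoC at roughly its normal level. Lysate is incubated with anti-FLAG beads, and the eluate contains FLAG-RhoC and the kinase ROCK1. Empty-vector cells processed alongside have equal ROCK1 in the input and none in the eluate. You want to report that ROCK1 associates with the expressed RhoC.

The bait was captured through its FLAG tag. Partners can be assigned to the wrong paralog when an antibody raised against one family member also precipitates another from native lysate. That risk calls for blotting for the relative and repeating the pulldown in bait-knockout cells. Here, endogenous RhoA has no tag for the antibody to recognize, and the empty-vector sample controls for background binding, so those additions are unnecessary. Report that ROCK1 co-precipitates with FLAG-RhoC. As usual, this does not establish direct binding or exclude association with other Rho proteins.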